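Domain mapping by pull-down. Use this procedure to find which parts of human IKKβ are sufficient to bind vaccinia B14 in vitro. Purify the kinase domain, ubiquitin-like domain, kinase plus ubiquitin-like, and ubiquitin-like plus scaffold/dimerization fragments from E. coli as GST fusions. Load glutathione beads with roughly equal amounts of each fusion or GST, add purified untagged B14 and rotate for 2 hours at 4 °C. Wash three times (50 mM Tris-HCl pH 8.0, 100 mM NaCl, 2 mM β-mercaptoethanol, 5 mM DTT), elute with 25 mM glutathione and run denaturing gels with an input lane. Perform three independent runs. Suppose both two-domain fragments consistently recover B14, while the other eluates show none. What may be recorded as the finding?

The obvious reading is that the kinase plus ubiquitin-like fragment and the ubiquitin-like plus scaffold/dimerization fragment are each sufficient to bind B14. Because the proteins are purified, the interaction would be direct, with no need for another human or viral protein.

That reading would be undone if B14 were being retained by GST or by the beads. In that case, however, it should also appear in the GST-only eluate and in those of the two single-domain fusions, which have the same tag, the same resin, roughly the same protein loading and the same washes. All three are empty in three independent runs, while the input lane shows that B14 is detectable. B14 is also untagged, so it cannot be recovered through pairing of two GST molecules. Sticking to the tag or resin therefore does not explain the result, and no further control is needed for it.

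The negative lanes should be recorded as no detectable binding under these conditions, since a weak interaction can be lost during washing and an isolated domain may fold differently. The two positive fragments share the ubiquitin-like domain, which is consistent with that domain contributing contacts or supporting its neighbours. This experiment tests sufficiency, and the scaffold/dimerization domain was not run alone, so the entry should not describe the ubiquitin-like domain as required or as the binding site.

The straightforward reading holds. Record the finding as follows: "Purified B14 bound directly in vitro to GST fusions of the IKKβ kinase plus ubiquitin-like domains and of the ubiquitin-like plus scaffold/dimerization domains in three of three experiments. Each two-domain fragment is sufficient for binding. No binding was detected to the kinase domain alone, the ubiquitin-like domain alone or GST."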